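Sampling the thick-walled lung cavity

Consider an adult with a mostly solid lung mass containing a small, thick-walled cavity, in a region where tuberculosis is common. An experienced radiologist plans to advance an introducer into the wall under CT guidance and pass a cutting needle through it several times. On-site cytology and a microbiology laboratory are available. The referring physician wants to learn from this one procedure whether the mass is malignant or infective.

The usual practice is to send only cores, but this leaves about one cancer in ten undetected. A cell block made from a subsequent aspirate halves that loss, sometimes revealing cancer when the cores read as benign. Alone it misses some three cancers in ten, yet the two specimens fail partly in different people. The likeliest reason is that the aspirate gathers tumor cells when cores are meager or off target. That could reflect a special reach of suction, or simply the value of sampling once more.

Take two or three cores and, provided the patient is stable, aspirate, for example with a syringe on the introducer. Fix one portion in 10% formalin for the block. Keep another sterile and unfixed for tuberculosis PCR and mycobacterial and fungal culture, since PCR and culture together find more tuberculosis than either does singly. Settle minimum volumes with both laboratories beforehand, and order organism stains on the cores.

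About one cancer in twenty escapes both specimens. Diagnose malignancy if either shows it, and investigate further if the mass remains suspicious.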